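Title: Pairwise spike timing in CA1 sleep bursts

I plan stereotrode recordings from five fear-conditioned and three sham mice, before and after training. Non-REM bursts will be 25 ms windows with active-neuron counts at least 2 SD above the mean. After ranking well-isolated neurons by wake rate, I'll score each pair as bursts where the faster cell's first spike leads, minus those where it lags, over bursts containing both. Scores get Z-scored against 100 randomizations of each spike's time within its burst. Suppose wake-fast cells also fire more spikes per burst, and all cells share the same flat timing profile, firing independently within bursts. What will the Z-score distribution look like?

My first thought is that a cell firing more spikes gets more chances to fire first. If one cell places m spikes and another places n independently in the same flat window, the first leads with probability m/(m+n). With three spikes against one, it leads 75% of the time, giving an average contribution of +0.5 per burst. The raw scores will therefore lean positive without any real ordering.

Does that survive the Z-scoring? Randomizing each spike's time within its own burst keeps every cell's spike count, so the three-spike cell still leads 75% of the time in the shuffles. Under the stated assumptions, the real data and the randomized data are draws from the same distribution. The rate advantage is fully present in the shuffle mean and is subtracted out. Selecting bursts by active-neuron count doesn't disturb this, because it selects which cells fire, and that is preserved too. A bias would need a mismatch, such as a shared profile that the shuffle treats differently for the two cells, and the supposition provides none.

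I also wonder about the precision of the null. With 100 randomizations, its mean is uncertain by about 0.1 SD and its SD by roughly 7%, which widens the Z distribution by only a percent or two. Pairs sharing very few bursts will give lumpy or skewed scores, and occasionally an undefined Z, but no systematic lead.

I expect a roughly standard normal distribution, centred on zero with an SD near one and about 5% of well-sampled pairs beyond ±1.96. That holds before and after training, in both conditioned and sham mice. A reliable positive shift in the real recordings would indicate timing structure beyond this model, since extra spikes per burst alone would not produce it.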